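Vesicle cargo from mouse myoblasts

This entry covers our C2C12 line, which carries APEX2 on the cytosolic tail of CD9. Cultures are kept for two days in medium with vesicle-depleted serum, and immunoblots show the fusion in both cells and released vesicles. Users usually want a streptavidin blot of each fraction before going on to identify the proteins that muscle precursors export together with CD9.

The blot detects biotin deposited during a brief peroxide pulse. On the dish, cells label while secreted vesicles can stay blank, possibly through dilution.

1. Collect and clear untreated medium, because vesicles need their own reaction.
2. Concentrate tenfold and pellet with polymer now, since doing so after labelling rescues nothing.
3. Label the undisturbed, unlysed pellet, keeping cargo enclosed. Use 500 µM biotin-phenol for 30 minutes, then 1 mM H2O2 for one minute, and quench.
4. Require signal above a no-peroxide pellet, because this procedure is unproven in myoblasts.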